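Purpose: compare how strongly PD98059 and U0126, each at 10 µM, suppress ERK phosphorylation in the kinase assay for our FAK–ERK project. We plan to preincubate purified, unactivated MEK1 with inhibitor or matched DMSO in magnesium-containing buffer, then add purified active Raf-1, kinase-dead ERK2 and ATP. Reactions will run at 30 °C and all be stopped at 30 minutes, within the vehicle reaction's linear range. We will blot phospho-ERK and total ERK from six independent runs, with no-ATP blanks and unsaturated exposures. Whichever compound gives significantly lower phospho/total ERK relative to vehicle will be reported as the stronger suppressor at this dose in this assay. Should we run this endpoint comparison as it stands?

The phospho-ERK band will register the accumulated output of two steps, Raf-1 activating MEK1 and MEK1 phosphorylating ERK2. I first need to know whether both compounds get a fair chance to lower it. PD98059 acts mainly by binding inactive MEK1 and preventing its activation, so it would look misleadingly weak against preactivated enzyme. Here MEK1 starts unactivated and meets the inhibitor before Raf-1 and ATP arrive. That lets PD98059 act, and U0126 will register whether it blocks activation, catalysis or both.

Could the band arise without MEK1? Kinase-dead ERK2 rules out meaningful autophosphorylation, Raf-1 does not phosphorylate the ERK activation loop, and the no-ATP blanks reveal any preexisting phosphate or antibody binding to unphosphorylated ERK. A band weakened by solvent or loading is covered by matched DMSO and total ERK. Some direct inhibition of Raf-1 would look the same as MEK1 inhibition, but it would still be suppression of ERK phosphorylation in this assay, which is all that is claimed.

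Next I wonder whether one endpoint could hide a real difference. A plateau would let inhibited reactions catch up, but the vehicle is still linear at 30 minutes, slower reactions consume less substrate, and the exposures are unsaturated. An inhibitor might lengthen the activation lag, which would complicate a rate constant but is a legitimate part of endpoint suppression.

Both compounds could conceivably push the signal to background. However, PD98059 works in the micromolar range and U0126 well below it, so I expect measurable signal with at least PD98059 at 10 µM. One compound at background still permits a ranking, and two would give no significant difference and hence no false winner.

The measurement matches a claim confined to this dose and this assay. I would run the comparison as it stands.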